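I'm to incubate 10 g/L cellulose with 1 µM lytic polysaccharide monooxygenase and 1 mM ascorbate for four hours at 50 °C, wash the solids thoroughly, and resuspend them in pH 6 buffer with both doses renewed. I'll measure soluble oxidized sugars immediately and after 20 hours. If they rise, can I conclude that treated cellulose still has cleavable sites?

Carried-over product is the obvious worry, but the immediate sample lets me subtract it.

What makes me pause is the second dose of a driving reagent. Excess drive can favour side reactions, as when over-reducing a nanobody probably opens an internal bond, so that it picks up several lipid anchors instead of one. In a stalled monooxygenase reaction, ascorbate can outlast the enzyme, and adding more with fresh enzyme can lower yield, probably through peroxide damage.

But that requires new ascorbate to land on top of old, and my wash removes the old. The second incubation starts at the ordinary 1 mM, and would lack reductant without it. I'll add both as planned, and read a rise as evidence that cleavable sites remain.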